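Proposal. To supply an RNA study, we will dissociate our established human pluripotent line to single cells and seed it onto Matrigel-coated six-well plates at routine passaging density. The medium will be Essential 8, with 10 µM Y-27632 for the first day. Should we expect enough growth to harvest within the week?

Review. Dissociated cells in a spare medium invite the question of whether some missing support will hold them back. Fecal bacteria, for instance, barely copy their DNA in diluted fecal liquid, probably because it supplies too little.

The stem cell version arises when cells are scattered inside Matrigel. There Y-27632 alone can fall short, and adding 1% albumin can bring survival up to that with 10% CloneR. Findings are mixed, so anyone embedding cells should check.

Your cells, however, will sit on a coated surface at ordinary density. Essential 8 with Y-27632 is well established for exactly this use. Expect normal attachment and expansion. Seed as written, feed daily, and harvest before confluence.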